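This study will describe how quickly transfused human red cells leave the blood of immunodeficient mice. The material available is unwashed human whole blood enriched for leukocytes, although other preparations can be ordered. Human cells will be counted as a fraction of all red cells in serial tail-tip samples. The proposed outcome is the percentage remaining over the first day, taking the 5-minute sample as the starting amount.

The proposed outcome needs revision. In NSG mice, this material can produce frequencies that increase for 2–4 hours, so a 5-minute denominator can yield survival over 100%. The reason is uncertain, and in other immunodeficient strains the increase is only a possibility.

Clearance will therefore be measured with leukoreduced packed red cells, which fall without rebound in NSG hosts. Every animal will receive 7.58 × 10^8 cells in 200 µl. Samples at 2, 5, 30, 120 and 240 minutes will establish the early curve in our strain, followed by a next-day sample.

The reference time will be fixed at 2 minutes, because even packed cells are partly lost by 5 minutes. Each later frequency will be divided by that animal's reference frequency and reported as relative survival, beside the raw value. No sample will be described as full recovery.

If frequencies increase after the reference time, we will withhold the half-life and investigate with a tracer and a second sampling site. Only curves that decline throughout will be used to estimate clearance.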